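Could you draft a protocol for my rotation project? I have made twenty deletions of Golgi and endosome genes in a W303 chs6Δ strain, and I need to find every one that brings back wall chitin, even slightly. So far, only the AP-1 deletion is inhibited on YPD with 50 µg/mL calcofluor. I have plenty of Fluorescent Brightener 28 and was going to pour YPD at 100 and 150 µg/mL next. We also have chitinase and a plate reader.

Change the medium and keep the dose near 50 µg/mL. YPD can mask partial suppressors at that dose, but at 100 µg/mL it can inhibit trafficking mutants whose chitin is unchanged. Synthetic complete medium can uncover weak effects, perhaps because cells make more chitin on it.

1. For each liter, combine 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Sterilize and cool until ready to pour.
2. Add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, and then brightener to 50 µg/mL. Without buffer, the dye precipitates. Pour matching plates without dye.
3. Pilot a small batch with wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (nonspecific sensitivity control). Support for this approach comes from very few mutants in YPH499, and W303 may differ. Take the lowest dose that distinguishes the weak positive from chs6Δ while sparing the nonspecific control.
4. Spot tenfold dilutions of your mutants beside those controls. An optional YPD plate at 50 µg/mL helps distinguish strong suppressors from weak ones.
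5. Grow at 30°C and score on days two and three. Retain every strain with repeatable, dye-dependent inhibition relative to chs6Δ, even if it appears only on synthetic medium.
6. For candidates and doubtful negatives, extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes. Wash the pellet and digest with chitinase at pH 6.0 and 37°C for 18 hours.
7. Measure released N-acetylglucosamine by the borate and dimethylaminobenzaldehyde reaction at 570 nm, against 0–2 mM standards. Chitin in nmol/mg equals concentration in mM times digest volume in µL, divided by cell mass in mg.
8. Normalize to wild type and compare with chs6Δ across independent experiments. Call a deletion restoring only if chitin rises. Fractionation can then test whether Chs3p reaches the surface.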